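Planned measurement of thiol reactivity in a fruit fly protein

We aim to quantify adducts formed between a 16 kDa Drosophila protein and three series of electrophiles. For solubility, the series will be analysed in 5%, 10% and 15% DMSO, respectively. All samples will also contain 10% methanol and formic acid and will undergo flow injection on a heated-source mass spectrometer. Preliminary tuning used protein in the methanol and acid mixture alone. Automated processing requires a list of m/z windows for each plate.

Windows will be assigned separately for each solvent composition. DMSO in this range can lower protein charge even under acidic, denaturing conditions, with a loss of roughly two to three charges near 15%. Windows inherited from tuning could thus capture less signal on the high-DMSO plates and make weak adducts harder to detect.

Before screening, untreated protein will be sprayed at each of the three DMSO levels with the screening source settings and a wide scan range. For the 10% and 15% plates, we anticipate a mean charge around 0.85–0.9 of the tuning value. That expectation rests on few proteins, and findings elsewhere conflict, so these controls will test it and take precedence.

For each control, we will report Σ(zI)/ΣI, where z is charge and I is intensity, and retain the highest-summing run of three charge states. It must contain the most intense peak and match or exceed both neighbouring runs. Window centres will be M/z + 1.007, using the average mass M of the protein or adduct. Lines will be flushed between compositions, and a closing DMSO-free injection will test for carryover.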